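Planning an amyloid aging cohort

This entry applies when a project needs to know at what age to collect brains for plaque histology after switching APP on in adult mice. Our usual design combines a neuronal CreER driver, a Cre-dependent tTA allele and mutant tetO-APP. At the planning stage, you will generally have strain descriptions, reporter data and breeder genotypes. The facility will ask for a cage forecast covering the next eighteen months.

Most people would pick ztTA for its strong CAG promoter, estimate APP from its reporter performance and predict plaque onset from that. They could then spend a year aging mice with no added APP, because ztTA can fail completely with these drivers and this responder.

1. Begin with ROSA-LNL-tTA. Performance in the closest complete cross is the best guide, and here it suggests two to three times endogenous APP. Assume onefold for ztTA until you measure otherwise. This default has narrow support and may not hold for other responders or constitutive Cre.
2. Raise a pilot, since any new combination may be silent. Use about four mice each of nontransgenic, responder-only, converter-plus-responder, uninduced triple and induced triple groups, keeping triples heterozygous. The uninduced triples reveal leak, which would blur the time of onset.
3. Induce at around eight weeks with five consecutive daily intraperitoneal doses of 180 mg/kg tamoxifen, and harvest after two weeks. Establish tolerability beforehand, because this dosing can be lethal and the risk rises steeply with age.
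4. Probe with 6E10 and include a known positive lysate. This separates missing human APP from a failed blot.
5. Probe with Y188 and normalize APP/GAPDH to the nontransgenic mean. Use standards covering 0.5 to 4 times endogenous so that both failure and success are measurable.
6. If there is no transgene, examine stop-cassette excision and tTA transcripts to find the failed step, or replace the converter.
7. Forecast cages from the measured level. Plaques within a year usually take five- to tenfold expression, depending on the mutations, so even a working cross may be too slow. Consider the directly Cre-dependent Swedish/Iberian APP allele at ROSA26, which needs no converter. Expect its homozygotes to develop plaques roughly nine months after expression starts.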